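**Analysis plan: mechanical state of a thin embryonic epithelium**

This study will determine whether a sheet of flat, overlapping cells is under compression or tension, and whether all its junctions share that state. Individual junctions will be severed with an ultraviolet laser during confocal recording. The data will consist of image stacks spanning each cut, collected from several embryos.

The primary analysis will include only cuts that spare nuclei. A junction marker alone conceals underlying nuclei, and hitting them is associated with outward movement resembling tension. We will therefore label histone and cadherin in different colours and select sites from fresh stacks, with clearance from all nuclei set by pilot damage. An assessor blind to movement will score nuclear images taken afterwards. Hits will be reported separately.

Because that association rests on one tissue, outward cases will prompt deliberate cuts over and away from nuclei, with direction tabulated against hits. Local tension will be considered only if outward movement persists without hits.

Particle image velocimetry will compare frames one second before and five seconds after cutting, discarding the smallest tenth of vectors. A vector v at p points toward the cut at c when v·(c−p) is positive. We will report speeds and inward fractions per embryo, alongside uncut and known tensed controls.

Inward movement could also reflect leakage or wound contraction, so we will compare straight, curved and tricellular junctions and examine live cross sections for bulging.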